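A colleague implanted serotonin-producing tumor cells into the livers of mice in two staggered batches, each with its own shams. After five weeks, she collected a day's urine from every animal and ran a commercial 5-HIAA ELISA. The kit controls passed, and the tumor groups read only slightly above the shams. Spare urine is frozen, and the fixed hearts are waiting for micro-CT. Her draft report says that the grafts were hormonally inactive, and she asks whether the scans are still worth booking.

Calling these grafts inactive could throw away a working model. Although 5-HIAA serves well in patients, it may barely move in mice whose right heart valves have enlarged substantially. Mice can also dispose of serotonin by glucuronidation, which is a plausible but unproven explanation. Running the same metabolite on a better instrument would not address this.

She should book the scans and assay the spare urine for unconjugated serotonin. After thawing, she should spin it at 2,000 × g for ten minutes at 4°C, bring it to pH 2–3, and use C18 HPLC with electrochemical detection and 50–5,000 nM standards. Only traces are expected, so sensitivity needs checking on sham urine first. With creatinine from the same tube, she can calculate ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] and compare each batch with its shams.

Higher values that accompany larger tricuspid and pulmonary valves, with normal left valves, would support the model. Laboratories have not all seen this pattern, so her report should show both markers against valve volume to test it in her animals.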